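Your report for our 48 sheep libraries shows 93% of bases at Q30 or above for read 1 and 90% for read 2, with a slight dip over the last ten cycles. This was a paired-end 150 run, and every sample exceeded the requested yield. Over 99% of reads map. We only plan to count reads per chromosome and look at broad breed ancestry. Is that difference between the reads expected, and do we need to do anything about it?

Yes, that difference is expected, and you don't need to do anything about it. Having 93% and 90% of bases at Q30 or above is a good result for a paired-end 150 run, and with every sample over its target yield and more than 99% of reads mapping, the data are ready to use.

Read 2 usually scores a little lower because it is sequenced second, after the clusters have been through many cycles of chemistry and a resynthesis step. The dip at the end comes from molecules within each cluster gradually falling out of step. There is no need to crop those last ten bases, since aligners such as BWA-MEM soft-clip poorly matching ends and genotyping tools take base quality into account.

Ordinary settings will suit both of your analyses:

- For chromosome counts, keep primary alignments with a mapping quality of at least 20 to 30, exclude duplicates, and divide by chromosome length. Filter the BAM before running samtools idxstats, which otherwise includes duplicates and ambiguous placements.
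- For breed ancestry, use autosomal SNPs and a minimum base quality of 20, which removes the weaker base calls from either read. At around 10× or more, called genotypes work well in PLINK and ADMIXTURE after pruning for linkage disequilibrium. At lower depth, genotype likelihoods from ANGSD with PCAngsd or NGSadmix are a better choice.
- If you compare against a public breed panel, check that it uses the same assembly and allele orientation as your data, because much of the sheep chip data is on older coordinates.

The chromosome counts also give you a free check on your sample sheet. X coverage relative to the autosomes is 1.0 in ewes and 0.5 in rams in theory, but both can sit well below that on the older Oar_v4.0 assembly. Plot the ratios, take the upper of the two clusters as ewes, and compare that with your recorded sexes before starting on ancestry.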